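In poly-A metatranscriptomes of coastal surface plankton, the reference database used for species binning changes the predicted trophic mode of some dinoflagellates. With the same reads, assembly, identity cutoff and classifier, at least one species is consistently called phototrophic with EukProt, but heterotrophic from May to September and otherwise phototrophic with an extended PhyloDB. The usual approach is to bin against one database and read the calls as biology. You could then report a seasonal feeding switch, or its absence, that the other database would contradict.

**Which taxa does this affect?**

In North Sea plankton of 50–250 µm, classified with an XGBoost model of protein family (Pfam) expression, it affects Noctiluca for a whole season and Tripos more briefly. Calls for classifiable diatom bins and blooming Phaeocystis stay the same with both databases. For other taxa, regions or classifiers, allow for database dependence until you have checked.

**Is the switch real?**

A real change in feeding is possible but unproven, and the switch could instead be an artifact of what each database puts in the bin. Establishing a real switch takes feeding measurements.

**How do I check my own calls?**

By default, treat a call from one database as provisional. Using identical settings, re-bin the species behind your main claim against a second database that also contains it. Compare calls in each sample where both bins are classifiable. If they agree, report the call as stable across those two databases. If they differ, report both and leave the prediction unresolved, since the comparison cannot tell you which is right.

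**What settings can I use?**

One workable recipe, not known to be better than others, is to bin separately against EukProt and PhyloDB extended with local species, at >90% identity. Keep only the model's selected Pfams, fill missing ones with zeros and apply the training scaler. Classify only profiles expressing more than 800 of those Pfams, and take the monthly majority call.

**Is agreement enough?**

Agreement does not establish accuracy, so also compare each bin's calls with known biology and its summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Blooming Phaeocystis is called heterotrophic with both databases while expressing photosynthesis and carbon fixation transcripts. With EukProt, dinoflagellates as a group show very few photosynthesis transcripts despite the phototrophic calls. Pathway totals rely on the same database assignments, so use them to flag conflicts rather than pick a winner.

**What should I report?**

Report a seasonal switch, as a prediction, only if it appears with both databases and fits the pathway evidence. Otherwise, call it unresolved, accepting that a poor reference could hide a real switch.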